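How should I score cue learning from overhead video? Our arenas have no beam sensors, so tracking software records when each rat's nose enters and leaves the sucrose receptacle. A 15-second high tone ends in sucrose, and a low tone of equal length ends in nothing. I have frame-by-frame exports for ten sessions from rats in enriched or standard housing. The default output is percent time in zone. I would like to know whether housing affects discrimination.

**Best answer:** Go back to the frames, because a camera's dwell time has the same blind spot as a beam's. Some rats linger when they expect sucrose, while others check repeatedly or just get there earlier. These habits vary under identical training and can change over days. The essential move is to combine the measures separately for each animal.

1. For every trial, extract zone entries, percent time in zone, and 15 seconds minus first-entry latency. Make sure tracking jitter is not counted as visits. Give trials without zone activity three zeros, and apply one latency rule whenever the nose is already inside at onset.
2. Make a three-column table per rat, with trials from both tones and all sessions as rows. If discrimination appears late, consider the same later window for everyone, since early variation can dominate.
3. Subtract each column's mean and divide by its standard deviation. Doing this by tone or day would erase the differences you want.
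4. Run principal component analysis on each table without tone labels. A trial's first component score is PC1 = a × z(entries) + b × z(time) + c × z(reversed latency), where a, b and c are that rat's loadings. Flip the sign if stronger approach scores lower.
5. Average by rat, tone and session. Test housing × tone and housing × tone × session in a mixed ANOVA.
6. Analyze and report the three raw measures as well. Use them for overall response levels, which standardizing removes.

A housing effect confined to raw measures suggests a different response style, while one that survives in PC1 better supports different discrimination.

The approach rests on one laboratory's work, its false-positive rates are unknown, and individual weights make scores imperfectly comparable. Inspect each rat's loadings and confirm that PC1 follows its clearest measure, since it can also pick up drift across days.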